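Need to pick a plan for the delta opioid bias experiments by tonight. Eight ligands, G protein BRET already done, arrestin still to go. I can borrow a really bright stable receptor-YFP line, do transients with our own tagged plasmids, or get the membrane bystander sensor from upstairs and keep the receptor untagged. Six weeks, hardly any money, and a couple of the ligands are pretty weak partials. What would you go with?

I'd take the bystander sensor, assuming your G protein BRET used untagged receptor. You can then keep the same receptor construct, cells and expression level in both arms, which matters most for a bias comparison. It also leaves the receptor tail free for GRKs and arrestin, and costs next to nothing.

Transients with your tagged plasmids are the better choice if the G protein data used that same tagged receptor, and they're your fallback otherwise. I'd skip the bright line for the main dataset, since different receptor expression and cell background could masquerade as bias.

Here's how I'd spend the six weeks:

- In week one, pilot it with SNC80 and your weakest partial. Start from the upstairs protocol, or roughly 200 ng receptor, 50 ng luciferase-tagged arrestin-3 and 500 ng membrane acceptor per six-well well, adjusting receptor to match your earlier work. Read at 48 hours, following 30 minutes at 37°C to choose a time point. Run your tagged pair alongside.
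- In week two, optimise and commit. If the partials are invisible, try 50 to 100 ng of GRK2. If even SNC80 is weak and the baseline sits well above sensor-only wells, try 10 to 100 times less receptor DNA, since an excess of a constitutively active receptor can recruit arrestin before you add ligand. That may not apply to delta, so check whether an inverse agonist lowers the baseline. If you keep either change, repeat the G protein curves with it too, because it changes the system.
- In weeks three to five, run all eight ligands as full curves in at least four independent experiments, with vehicle and the same reference agonist on every plate. Use the reference from your G protein work, and check that naltrindole blocks the response.
- Keep week six for repeats and analysis, using ΔΔlog(τ/KA), or ΔΔlog(Emax/EC50) if the slopes are near one.

The trap is calling a weak partial G protein biased because its arrestin curve is flat. G protein assays are more amplified, so low efficacy alone can do that. Test any flat ligand against an EC80 of the reference agonist. Inhibition shows that it occupies the receptor while recruiting little, and you can report its arrestin efficacy as below detection without forcing a bias factor.

Ask upstairs for the plasmids tonight.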